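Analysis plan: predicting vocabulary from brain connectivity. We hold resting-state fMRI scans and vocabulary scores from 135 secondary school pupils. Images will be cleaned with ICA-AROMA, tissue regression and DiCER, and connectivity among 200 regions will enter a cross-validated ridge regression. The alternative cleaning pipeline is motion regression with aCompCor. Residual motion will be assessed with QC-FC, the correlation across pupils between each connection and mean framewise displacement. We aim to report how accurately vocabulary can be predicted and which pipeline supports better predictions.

DiCER here sits downstream of a randomly initialized ICA. Each execution removes different components, and DiCER amplifies the difference by building its regressors from what remains. A cohort of 135 will not cancel this. Prediction correlations can shift by a few hundredths, enough for a single execution to favor the wrong pipeline.

We will therefore process every pupil ten times from the ICA onward, recording distinct seeds and verifying that the decompositions differ. Minimal preprocessing, parcellation, DiCER settings and cross-validation folds will stay fixed. Each repetition will have its own tissue signals, DiCER regressors, connectivity matrices and fitted models. Matrices will never be averaged across repetitions.

We will report the mean, minimum and maximum of prediction accuracy, signed mean QC-FC and median absolute QC-FC. The deterministic aCompCor pipeline will run once. If its accuracy lies within the other pipeline's range, we will state that the winner depends on the run. Sampling uncertainty will be assessed separately, through a paired participant bootstrap of the run-averaged difference.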